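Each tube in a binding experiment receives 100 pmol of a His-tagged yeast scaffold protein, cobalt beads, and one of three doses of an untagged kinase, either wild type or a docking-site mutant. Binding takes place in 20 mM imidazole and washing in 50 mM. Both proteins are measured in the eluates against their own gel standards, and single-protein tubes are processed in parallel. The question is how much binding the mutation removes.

The 50 mM wash can dislodge the scaffold itself, so its recovery may depend on whether kinase is bound.

Let I be scaffold input and f the fraction retained. Recovered scaffold is B = fI. Recovered kinase includes material sticking directly to beads, so define P as kinase recovered with scaffold minus kinase recovered without it.

For mutant (m) and wild type (w) at equal doses, with identical handling, the input cancels:

R = (Pm/I)/(Pw/I) = Pm/Pw.

Using recovered scaffold instead gives:

R′ = (Pm/Bm)/(Pw/Bw) = R × (fw/fm).

These agree only when retention is equal. If wild type were to triple retention relative to the mutant, a sixfold difference in bound kinase would appear twofold.

Therefore report R, and graph B separately against dose. The algebra cannot tell you whether f varies for this pair. Only if replicate B values match the scaffold-only tube, apart from scatter, is R′ appropriate.

Because P also depends on surviving the washes, R is not an affinity ratio. Check the defect by capturing biotinylated kinase instead.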